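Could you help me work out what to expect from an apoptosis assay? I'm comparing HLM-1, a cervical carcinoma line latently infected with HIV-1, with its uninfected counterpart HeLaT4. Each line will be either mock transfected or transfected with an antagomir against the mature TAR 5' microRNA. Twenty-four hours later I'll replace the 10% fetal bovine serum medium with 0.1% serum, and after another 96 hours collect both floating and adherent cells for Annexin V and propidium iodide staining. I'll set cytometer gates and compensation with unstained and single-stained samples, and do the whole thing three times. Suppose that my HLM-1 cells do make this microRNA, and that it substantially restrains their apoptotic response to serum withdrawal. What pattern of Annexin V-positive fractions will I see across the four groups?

An antagomir should release the restraint only in cells that make its target, and HeLaT4 has no TAR microRNA. The inhibitor does have to last five days, but these modified oligonucleotides are stable, and low serum slows the division that would dilute them, so fading is unlikely to erase a substantial effect. Collecting floating cells also keeps the dying population in your count. Other differences between the lines may shift their baselines, making the comparisons within each line the firmest predictions.

Expect the Annexin V-positive fraction to be lowest in mock-transfected HLM-1 and clearly higher in antagomir-treated HLM-1, probably approaching the two HeLaT4 groups, which should be relatively high and similar to each other.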